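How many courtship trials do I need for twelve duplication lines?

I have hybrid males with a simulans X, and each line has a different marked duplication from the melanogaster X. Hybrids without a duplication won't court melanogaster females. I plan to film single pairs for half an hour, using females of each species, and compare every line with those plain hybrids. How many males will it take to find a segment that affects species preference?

Change the females before settling the numbers. Rejection of melanogaster probably rests on several redundant cues, so a segment that matters can still score zero however many males you film. F1 hybrid females carry the pheromone 7,11-heptacosadiene but are less forbidding. Breed them by confining melanogaster virgins a few hours old with twice as many week-old simulans males.

First confirm that plain hybrids sometimes court F1 females but favor simulans, and that hybrids with the whole melanogaster X reverse that ranking. Then give each line about 80 trials with F1 females and 80 with simulans females, enough for a strong reversal. Count males that court in at least three of the 30 minutes.

Within each line, subtract the simulans fraction from the F1 fraction, and use Fisher's exact test with Holm correction. Look for positive differences, taking the other lines as your reference. Carriers may court less than half as often as plain hybrids, which makes ordinary lines look shifted.

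Evidence for this design is thin, so verify hits with pheromone-perfumed versus solvent-treated simulans females.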